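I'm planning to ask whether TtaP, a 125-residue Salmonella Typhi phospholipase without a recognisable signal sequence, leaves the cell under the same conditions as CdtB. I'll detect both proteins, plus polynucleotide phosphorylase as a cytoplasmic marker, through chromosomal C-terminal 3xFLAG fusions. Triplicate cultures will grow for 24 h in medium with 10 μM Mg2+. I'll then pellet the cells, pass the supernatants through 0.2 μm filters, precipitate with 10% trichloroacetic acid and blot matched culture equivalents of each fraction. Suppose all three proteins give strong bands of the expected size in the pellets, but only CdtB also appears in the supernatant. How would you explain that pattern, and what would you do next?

That pattern suggests TtaP is made under toxin-inducing conditions but stays with the cell. CdtB in the supernatant shows that secretion and recovery worked, and the absence of polynucleotide phosphorylase argues against appreciable lysis.

Could the FLAG tag be trapping TtaP by masking an export signal? That would require a route that reads the C-terminus, such as type I secretion, and nothing described points to one. CdtB crosses the inner membrane using an N-terminal Sec signal, and its subsequent release depends on the muramidase TtsA remodelling the cell wall. That route has no known C-terminal signal for a tag to hide, and tagged CdtB gets out. TtaP's lack of a signal peptide already explains its retention well.

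I would next separate cytoplasm, periplasm and membranes to locate TtaP, then compare CdtB release in wild-type, ttaP deletion and complemented strains, since a phospholipase could assist export without leaving. The straightforward reading holds: TtaP is cell-associated and is not detectably secreted under conditions that release CdtB.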